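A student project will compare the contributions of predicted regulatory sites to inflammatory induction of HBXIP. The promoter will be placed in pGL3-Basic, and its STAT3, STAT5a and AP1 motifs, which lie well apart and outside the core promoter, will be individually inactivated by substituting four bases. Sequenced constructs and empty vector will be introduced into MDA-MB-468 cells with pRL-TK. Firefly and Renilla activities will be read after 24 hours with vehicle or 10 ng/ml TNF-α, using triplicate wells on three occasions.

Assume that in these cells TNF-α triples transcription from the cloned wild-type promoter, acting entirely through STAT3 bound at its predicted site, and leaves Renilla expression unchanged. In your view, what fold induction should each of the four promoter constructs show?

Each construct is compared with its own vehicle control, so a mutation that merely changes basal strength cancels out of the fold induction. Renilla is unchanged by assumption, and any effects of the transfection reagent, plasmid DNA and lysis buffer are shared by treated and untreated wells. Firefly luciferase also turns over quickly enough for a 24-hour reading to follow a sustained transcriptional change.

One concern is that mutating the promoter anywhere might weaken its response, falsely implicating that site. This would require the substitution to damage the core promoter, disturb STAT3 binding or create a new regulatory site. Four-base substitutions preserve spacing, and these motifs are well separated and outside the core, so the first two are unlikely. A quick motif search of the mutant sequences covers the third reasonably well.

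The vector itself is not entirely inert, since pGL3-Basic gives some background transcription. If that made up half the basal signal, a true tripling would read as twofold. For a working promoter well above empty vector, the compression is small: a 5% background gives 2.9-fold. Your empty-vector wells will show this directly.

I would expect about threefold induction for the wild type, threefold for the STAT5a mutant, threefold for the AP1 mutant and about onefold, meaning no induction, for the STAT3 mutant. Their basal activities may differ without changing that pattern.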